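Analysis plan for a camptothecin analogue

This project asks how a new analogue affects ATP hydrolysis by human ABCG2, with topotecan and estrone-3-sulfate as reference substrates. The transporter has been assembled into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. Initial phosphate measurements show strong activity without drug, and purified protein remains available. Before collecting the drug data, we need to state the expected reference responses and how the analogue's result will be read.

Expect topotecan below the drug-free nanodisc rate and estrone-3-sulfate above it, and do not classify the analogue as a pure inhibitor if it lowers activity. Both references are transported and both stimulate ABCG2 in liposomes, but topotecan's effect reverses in discs. Continued stimulation by estrone-3-sulfate means that the high baseline is not an upper limit.

The working model is v = (1 − f) × v_empty + f × v_loaded, where f is the share of transporters cycling with drug. When the environment accelerates the empty cycle beyond the loaded one, a stimulator starts to reduce the total rate. Hydrolysis requires the nucleotide-binding domains to close, squeezing the drug cavity, and the larger topotecan probably slows this movement.

1. Assay vehicle, the analogue, both references and the inhibitor Ko143 on a single preparation. Begin at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate or analogue, keeping solvent constant.
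2. Calculate background-corrected initial rates and test for changes in either direction.
3. Run a concentration series to establish each effect's size, then confirm its direction in independently reconstituted discs.
4. Repeat the measurements in proteoliposomes. Report absolute rates together with fold changes, because a lowered disc rate can exceed a stimulated liposome rate.
5. Measure ATP-dependent transport of the analogue itself before classifying it. Competition with a labeled substrate cannot establish transport. Nor will hydrolysis be converted into flux, since ABCG2 can spend roughly twenty ATP per molecule moved.

No direction is specified for the analogue, because evidence for the reversal is limited and size has not been validated as a predictor. Slower closure will be presented as a likely explanation only. If the liposomes contain cholesterol in place of cholesteryl hemisuccinate, differences will be attributed to the membrane system as a whole, since the scaffold may not be the sole cause.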